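An addition can act through properties that it shares with many substitutes. Calcium, for example, restores uptake by a transporter in negatively charged lipid vesicles at low salt, which looks like regulation. Yet magnesium works equally well, probably because either ion stabilises the membrane. Comparing calcium with nothing cannot separate these explanations.

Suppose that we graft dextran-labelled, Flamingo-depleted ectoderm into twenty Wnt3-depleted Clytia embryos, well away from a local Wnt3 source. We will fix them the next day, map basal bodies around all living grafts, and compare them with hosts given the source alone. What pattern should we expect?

| Role | Vesicles | Embryos |
|---|---|---|
| Whole addition | Calcium | Graft |
| Intended test | Calcium sensing | Flamingo loss |
| Probable side effect | Membrane stability | Strain or altered adhesion |

Expect a possible mixture of two patterns, both known from few embryos. A poorly integrated graft can become an aboral pole without any knockdown, organising even distant cells radially. Flamingo loss instead reverses cells on the graft's aboral side, sparing oral and lateral neighbours, and this is masked near the source. Pooling the two exaggerates Flamingo's influence.

Since both include reversal, sort by shape first. Take deep actin stacks of uncompressed embryos, and flag protrusions, rosettes and smooth borders lined with elongated cells. Then compare flush knockdown grafts with flush control grafts, examining the flanks as well as the aboral side.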